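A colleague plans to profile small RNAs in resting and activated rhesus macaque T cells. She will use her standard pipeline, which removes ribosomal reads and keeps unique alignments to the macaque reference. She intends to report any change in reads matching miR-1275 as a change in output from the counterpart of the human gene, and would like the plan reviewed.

Search the mature sequence against the most complete macaque assembly available, including ribosomal DNA, before crediting any gene. The ribosomal stretch matching miR-1275 is transcribed in macaque T cells. In humans, both miR-1275 and miR-4466 match such repeats as well as their chromosome 6 genes, and older assemblies conceal most of those copies. Her pipeline could throw away relevant reads or make an ambiguous alignment look unique.

She should realign the raw data to the repeats and the proposed gene together, keeping ribosomal and multiply aligned reads. A read favours one locus only if it continues outside the sequence they share.

The repeats would still be just a candidate, because being transcribed is no proof of being processed into microRNA. Indeed, in human MCF-7 cells the miR-1275 RT-qPCR signal vanishes with the annotated gene. The picture differs among labs, so a claim about macaque cells needs a confirmed deletion and a mature RNA measurement in those cells.

For this survey, she should report changes in the miR-1275 sequence's abundance and leave the locus unassigned.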